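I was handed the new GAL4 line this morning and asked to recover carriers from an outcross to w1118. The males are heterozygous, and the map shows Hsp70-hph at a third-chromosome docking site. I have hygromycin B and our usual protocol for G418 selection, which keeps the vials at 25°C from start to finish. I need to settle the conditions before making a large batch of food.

Swapping the drug alone could kill my carriers. Hsp70 leakiness can cover G418, puromycin and blasticidin without covering hygromycin, and cutting the dose could just let non-carriers through. I will plan on induction.

I will set up three pairs per vial. After 24 hours, the vials go into a 37°C bath for 30 minutes, submerged three-quarters so that eggs and larvae warm up while the parents have a refuge. I will repeat this on days 3, 5 and 7, then remove the parents. Between shocks, everything stays at 25°C.

The hph evidence rests on one cassette at one site, and my insertion might express more strongly. I will therefore run both the cross and plain w1118 through a dose series including vehicle, heated and unheated, with four vials per condition.

After counting through day 21, I will divide each drug yield by the vehicle yield from the same heat treatment. I want the lowest dose that leaves no w1118 and about 50% of the cross, all carriers by PCR.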